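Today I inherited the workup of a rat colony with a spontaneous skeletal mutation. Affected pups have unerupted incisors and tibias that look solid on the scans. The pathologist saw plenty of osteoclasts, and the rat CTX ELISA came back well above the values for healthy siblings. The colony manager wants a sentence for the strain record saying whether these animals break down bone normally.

I can't write that sentence from serum. Nearly inactive osteoclasts can coexist with doubled CTX, probably through sheer numbers. Dividing by TRAcP 5b is unsafe because the same fault may reduce TRAP release. My reasoning comes from mice, so I'll check these rats directly.

Since the tibias are solid, I'll grow spleen precursors from affected and healthy pups on bone with M-CSF and RANKL, then calculate resorbed area per osteoclast for each animal. If osteoclasts form but the affected/healthy confidence interval sits below my preset margin, I'll record defective resorption.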